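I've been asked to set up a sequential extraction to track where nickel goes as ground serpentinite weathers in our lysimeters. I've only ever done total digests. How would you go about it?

I'd shake 1 g successively with 40 mL each of 1 M ammonium nitrate (2 hours, exchangeable Ni), 1 M sodium acetate at pH 5 (5 hours, carbonates and brucite), 0.1 M hydroxylamine hydrochloride at pH 2 (30 minutes, Mn oxides), 0.2 M ammonium oxalate at pH 3 (4 hours in darkness, poorly crystalline Fe oxides) and citrate-bicarbonate-dithionite (80°C, twice for 15 minutes, crystalline oxides). Centrifuge, filter and rinse between steps, then digest the residue. If there's soil present, add a peroxide step before digestion.

Include blanks, duplicates and unweathered rock, since oxalate also attacks primary magnetite. Freshly ground rock can lose extractability as it leaches, so subtracting its yield may hide new Ni phases. Report both yields, and compare any treatments against equally leached controls. Match your standards to each extractant, and measure Mg, Si, Fe and Mn to see what dissolved.

Aim for 90 to 110% of total Ni, and repeat the acetate step if brucite raises its pH.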